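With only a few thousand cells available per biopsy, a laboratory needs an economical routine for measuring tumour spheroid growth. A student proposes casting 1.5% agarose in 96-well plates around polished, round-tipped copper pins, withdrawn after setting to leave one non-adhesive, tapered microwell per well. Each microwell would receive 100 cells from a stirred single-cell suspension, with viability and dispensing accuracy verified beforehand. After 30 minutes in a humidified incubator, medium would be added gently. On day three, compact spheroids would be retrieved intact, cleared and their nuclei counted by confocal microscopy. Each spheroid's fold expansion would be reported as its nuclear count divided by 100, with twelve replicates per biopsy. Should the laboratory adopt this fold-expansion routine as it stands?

The fabrication raises a question about copper toxicity, but the pins are polished, touch near-neutral agarose only while it sets, and are gone before cells arrive. Even a nanometre dissolved from ten square millimetres would give only several micromolar copper in a filled well, which is unlikely to be toxic in complete medium. Random loading is also tolerable, since a nominal 100 cells varies by about ten, or roughly 3% in the mean of twelve wells.

The harder question is whether the two numbers in the ratio describe the same population. The denominator counts cells dispensed, whereas the numerator counts nuclei in the retrieved spheroid. Tapered walls and gentle filling help gather cells, but cannot make them adhere to one another. Cells that are viable at dispensing may die after dissociation or remain loose and be left behind, as may many leukocytes in a biopsy. Neither verified dispensing nor intact retrieval establishes how many founded the spheroid.

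Over only three days, that uncertainty could be as large as the growth itself. If 50 cells aggregate and double, the routine reports 1.0, suggesting no growth. If 90 aggregate and double, it reports 1.8 for the same proliferation. Incorporation may well differ between biopsies, and replication cannot average away a bias shared by all twelve wells. The ratio therefore measures yield per seeded cell, mixing survival and aggregation with growth.

A measured starting point is affordable, since twelve more wells would bring the total to 2,400 cells, and splitting the existing twelve would serve for smaller samples.

I would not adopt the calculation as it stands. The laboratory should keep the microwells, count sister spheroids from each biopsy by the same method as soon as they can be retrieved intact, and report day-three expansion against that baseline over the stated interval.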